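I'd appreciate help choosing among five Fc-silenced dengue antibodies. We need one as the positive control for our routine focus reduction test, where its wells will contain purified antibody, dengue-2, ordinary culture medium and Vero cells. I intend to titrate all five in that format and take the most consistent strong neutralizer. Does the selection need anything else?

Your design is sufficient. If you were discarding treatments for enhanced dengue, I would ask for mouse and human sera, because failure against one serum in susceptible mice can coexist with protection against another. Your control will work in wells without any dengue-immune serum, so that concern does not apply.

Titrate the five side by side on three separate days, including virus-only wells. Fit the curves and compare their midpoints, maximum inhibition and day-to-day variation. Pick the antibody with complete neutralization and the steadiest midpoint, and aliquot it as your control.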